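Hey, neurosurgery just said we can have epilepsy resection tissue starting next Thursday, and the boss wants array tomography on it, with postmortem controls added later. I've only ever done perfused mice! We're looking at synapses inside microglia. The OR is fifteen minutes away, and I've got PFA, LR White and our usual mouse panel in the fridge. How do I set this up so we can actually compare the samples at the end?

Design around the postmortem tissue, since you can't match its delay before fixation. Diagnosis will be confounded with tissue source, so also request the least affected resection margin as an internal comparison. Confirm ethics approval, biosafety and the allocation with neuropathology now.

Bring fixative to the OR. Cut blocks about 1 × 1 × 5 mm, preserving cortical orientation and avoiding cautery, and immerse in fresh 4% PFA with 2.5% sucrose in PBS for two to three hours. Dehydrate through ethanol, infiltrate with LR White overnight, and cure in sealed gelatin capsules at about 53°C for 24 hours. Log every interval.

Request unfixed controls for identical processing, matched for region, age and sex, ideally under 24 hours postmortem. Mouse brains immersion fixed immediately and after matching delays will give you a rehearsal and an estimate of the postmortem effect.

Before committing to your panel, test it on surgical tissue and several autopsy donors, starting with Iba1, synaptophysin and PSD95, plus CD68 if it works in resin. Check your PSD95 clone: K28/43 labels mouse and surgical cortex but can go nearly blank on autopsy sections, mimicking synapse loss. Start with K28/77 (or K28/74 or K28/37) and use one clone throughout. If an antibody fails, try sibling clones before changing the protocol. Leave one channel empty, because microglial lipofuscin mimics engulfed synapses.

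Bank the blocks, then cut 70 nm ribbons and stain both groups together, blinded. Count enclosed puncta spanning at least two sections, normalize to microglial volume, and measure surrounding synapse density. Your n is patients.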